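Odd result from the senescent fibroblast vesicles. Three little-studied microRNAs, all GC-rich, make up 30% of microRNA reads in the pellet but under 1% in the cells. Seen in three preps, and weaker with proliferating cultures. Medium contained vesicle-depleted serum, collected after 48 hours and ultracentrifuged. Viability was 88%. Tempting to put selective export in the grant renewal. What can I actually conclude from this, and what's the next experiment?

My best bet is that these are ribosomal RNA fragments annotated as microRNAs. Several obscure, GC-rich entries match rRNA, and with 12% dead cells, you could easily be pelleting released ribosomes. More death or leakage in senescent cultures would explain the difference. For now, you can conclude that these sequences are reproducibly enriched in the pellet, but not that they are inside vesicles or selectively exported.

Serum is the next suspect, since depletion leaves plenty of RNA behind, and its share rises when there are fewer cells per millilitre. Selective export comes third.

Check the existing reads first. Align them to the complete ribosomal DNA (rDNA) repeat, tRNAs, Y RNAs and the bovine genome. Include the rDNA spacers, which match some microRNAs annotated elsewhere, such as miR-4466 and miR-1275. A real microRNA should be about 22 nt with a sharp 5′ end. Ragged ends and reads continuing into flanking rRNA indicate fragments, in which case filter and recount. Keep sharply defined spacer matches as candidates. Whether rDNA supplies mature microRNAs is disputed, so check any longer reads against both loci.

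A bovine match only implicates serum if it differs from human.

If the candidates survive, compare senescent, proliferating and cell-free medium, processed identically, recording cell number and death. Washing and collecting for 24 hours serum-free helps if viability holds. Clear at 300, 2,000 and 10,000 × g, then separate on an iodixanol gradient. Assay the candidates alongside CD63 or CD81 and an unrelated 28S region, adding a spike-in at extraction. Treat the vesicle fractions with proteinase K followed by RNase, with and without detergent. Enclosed RNA should track the markers and disappear only with detergent. If material is limited, start with this protection test on the crude pellet.

For the renewal, I'd write "senescence-associated enrichment of GC-rich small RNAs in extracellular particles" and make selective export a hypothesis to test.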